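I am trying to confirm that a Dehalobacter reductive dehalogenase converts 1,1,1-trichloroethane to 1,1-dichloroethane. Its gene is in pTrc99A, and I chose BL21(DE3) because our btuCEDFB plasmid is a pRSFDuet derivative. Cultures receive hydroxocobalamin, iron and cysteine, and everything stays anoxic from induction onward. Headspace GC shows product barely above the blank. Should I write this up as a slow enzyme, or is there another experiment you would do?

Calling it slow could blame the enzyme for its host's shortcomings. Transform both plasmids into DH5α, which can give severalfold more activity and is useful even with native B12 uptake alone. Your helper does not tie you to DE3 cells. It can roughly double cobalt loading and activity without T7 polymerase, perhaps through background transcription. Evidence across enzymes is sparse, so run both hosts together, each with helper or empty vector, and compare dichloroethane per amount of cells. Then purify from the best and divide specific activity by cobalt per enzyme before judging its speed.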